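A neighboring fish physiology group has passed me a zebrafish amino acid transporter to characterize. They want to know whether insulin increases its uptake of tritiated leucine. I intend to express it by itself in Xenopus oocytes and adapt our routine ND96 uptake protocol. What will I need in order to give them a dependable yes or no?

A flat result in ND96 alone wouldn't settle it. Human GLUT9a shows no detectable insulin effect there, yet through the same native oocyte receptor its urate uptake goes up about threefold once K⁺ is omitted. That benefit is established for GLUT9 uptake, and I can't assume it for a fish leucine carrier. URAT1 and OAT4 stay unresponsive even without K⁺.

After expression in ND96, I'll share one batch between that buffer and a version with its KCl exchanged for NaCl. Each gets untreated and 1 μM insulin groups, with corresponding water-injected cells to subtract. This will tell me whether the buffer matters, though nothing about the mechanism. I'll calculate differences as well as ratios in case the baseline moves.

Before answering no, I must see leucine uptake above background and linear over time, plus insulin-stimulated GLUT9a uptake in sibling oocytes without K⁺. If stimulation is similar in both solutions, I'll stay with ND96. If it differs, I'll send both results and continue in whichever shows it more clearly.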